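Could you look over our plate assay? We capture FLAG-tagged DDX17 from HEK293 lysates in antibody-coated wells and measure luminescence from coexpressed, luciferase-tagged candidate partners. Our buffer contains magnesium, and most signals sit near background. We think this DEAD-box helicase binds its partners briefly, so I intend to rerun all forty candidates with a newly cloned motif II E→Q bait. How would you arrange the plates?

Build the plates around wild type. E→Q traps some helicases' partners but can loosen others', even with RNA still clamped, so dark wells could mislead you.

Give each candidate three buffers, maintained from lysis through washing. First, replace magnesium with 1 mM EDTA and omit ATP, aiming to stall turnover. Second, use 5 mM magnesium acetate. Third, use magnesium plus ATP or AMP-PNP, since nucleotide supports certain interactions and disrupts others.

Divide luminescence by captured bait and compare against negative controls. Chelation has little track record, so let those ratios decide. Switch baits only if the mutant scores better.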